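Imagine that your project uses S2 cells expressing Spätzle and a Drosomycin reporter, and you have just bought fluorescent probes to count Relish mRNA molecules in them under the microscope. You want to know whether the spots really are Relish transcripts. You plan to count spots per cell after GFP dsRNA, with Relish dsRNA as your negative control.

Relish knockdown is a customary negative control, and its flaw appears in Toll reporter assays. In one S2 stock, if not more, it lowers Spätzle-driven Drosomycin luciferase while Imd knockdown doesn't. Labs' results differ, so there you would check your cells, using Imd dsRNA to spare the response and MyD88 dsRNA to block it.

But you are counting Relish transcripts. Genuine spots should dwindle when their target is destroyed, whatever the luciferase does. So keep Relish dsRNA as your control, and image both samples with identical settings.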